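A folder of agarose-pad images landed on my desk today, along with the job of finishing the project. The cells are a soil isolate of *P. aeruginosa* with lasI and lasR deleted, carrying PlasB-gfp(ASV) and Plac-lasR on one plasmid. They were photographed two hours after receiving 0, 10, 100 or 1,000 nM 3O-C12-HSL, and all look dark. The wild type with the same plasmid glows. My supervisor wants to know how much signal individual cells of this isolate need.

Images like these can arise when the plasmid's lac promoter makes too little LasR. The wild type has its own receptor, so its glow tells me nothing about that cassette. I cannot yet call the isolate insensitive.

My first move is to put the reporter into a ΔlasI host that retains lasR and test it beside the double mutant, with solvent or 1 µM signal, for six hours. If only ΔlasI lights up, the chromosome is supplying the receptor and I will continue in that host. Lac promoters work in some *Pseudomonas* constructs and experience is mixed, so I need this comparison.

Next comes the clock. Despite its tag, this GFP may take roughly six hours to decay by half, making it slow to level off and slower to reset. I will follow fresh, uninduced cells for six hours or more and pick an endpoint that suits weak and strong doses.

Finally, our highest dose might fall short of saturation. I will try half-log steps from 1 nM to 10 µM, extend them until the response flattens, and then fill in around the halfway point.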